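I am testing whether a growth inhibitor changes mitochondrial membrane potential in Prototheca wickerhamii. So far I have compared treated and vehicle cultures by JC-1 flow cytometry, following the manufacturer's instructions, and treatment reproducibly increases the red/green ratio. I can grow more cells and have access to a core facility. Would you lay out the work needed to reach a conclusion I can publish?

Your conclusion depends chiefly on how JC-1 responds to a known depolarizer in your cells. A higher ratio normally signals hyperpolarization, but in this organism the uncoupler CCCP can produce one too. Support for that reversal is slim, and its cause and usual size are unknown, so your own controls must decide.

1. **Build the control into the run.** Process vehicle, inhibitor and preferably several CCCP concentrations together under the same staining conditions. Include cells without dye, treated ones among them, for background.

2. **Calculate the change.** Using corrected signals, take R = red/green, then F = R(treated)/R(vehicle) for every replicate, including CCCP. Check which channel moved.

3. **Judge CCCP first.** An F clearly below 1 gives provisional support to the conventional reading. With F near or above 1, assign no direction, however reproducible your result. Inverting the scale is no remedy, because the dye may not be following potential, and resemblance to CCCP does not prove depolarization.

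4. **Measure leakage and oxidation.** Use propidium iodide and DCFH-DA in separate aliquots at the same dose and time. More oxidation makes mitochondrial involvement more believable, but accompanying permeabilization could change staining by itself.

5. **Request electron microscopy if available.** Mitochondria can be structurally injured even where JC-1 barely responds.

6. **Confirm independently.** Any directional claim needs another potential-sensitive probe that passes its own uncoupler control. Neither oxidation nor morphology can substitute for it.

These are general precautions, and they are not proven to fix the assay.

If CCCP goes up, publish the inhibitor's fold increase and add: "The depolarizing control also raised the ratio. The result may indicate mitochondrial perturbation, but does not show whether potential rose, fell or stayed the same." If you end up without CCCP data, report the ratio while disclosing that the assay lacked validation and has given paradoxical responses in this species.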